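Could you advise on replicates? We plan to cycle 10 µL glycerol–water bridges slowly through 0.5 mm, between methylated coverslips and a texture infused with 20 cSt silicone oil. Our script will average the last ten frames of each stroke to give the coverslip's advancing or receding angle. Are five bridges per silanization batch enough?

Settle what you are averaging first. Your script assumes that an edge slides at a steady angle, but when two edges share a displacement, the freer one takes it up. Lubricant can also migrate and grip a surface that it wets incompletely.

Your coverslip will be the gripped end, so the averages will depend on where the stroke stops. More bridges would only sharpen a number that misrepresents the batch.

Oil reaching this glass probably forms a pinning ridge. Expect a sweep of about 30°, against 14° dry, with no plateaus, while the infused end does almost all the sliding. Change the script to report angle and radius against height at each plate, and set your replicate number from the scatter between those loops. To grade the silanization itself, cycle sessile drops on coverslips that have never met oil.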